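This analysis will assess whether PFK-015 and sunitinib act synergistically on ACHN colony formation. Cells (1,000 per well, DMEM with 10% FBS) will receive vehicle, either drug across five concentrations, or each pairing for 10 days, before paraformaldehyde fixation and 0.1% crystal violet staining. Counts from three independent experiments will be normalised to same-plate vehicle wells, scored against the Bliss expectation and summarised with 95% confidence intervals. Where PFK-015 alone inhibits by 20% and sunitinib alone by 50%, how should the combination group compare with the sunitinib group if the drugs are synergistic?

Let's put the surviving fractions on the board. PFK-015 leaves 0.8 of the colonies and sunitinib leaves 0.5. If they act independently, we multiply these and get 0.4, or 60% inhibition. The combination should therefore beat sunitinib even without synergy.

What does that calculation assume? Bliss independence was framed for individuals that each survive or die, and colony counting relies on single cells founding separate, countable clones. ACHN is an adherent line that forms colonies, so it fits reasonably well. Our concern would be merging in the vehicle wells, which would lower the denominator and distort every fraction. Assuming a usual six-well plate, roughly a few hundred colonies at ten days should remain resolvable, and serious merging would be obvious after staining. With a fixed size cutoff, slowed growth counts as inhibition along with death, which is appropriate for a claim about colony formation.

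Could our reference model determine the verdict? With steep dose-response curves, even a drug combined with itself can beat Bliss, so Loewe additivity may disagree. That matters most for a modest excess, and our five-point single-drug curves let us check it. But we have specified Bliss in advance, and an expected 60% inhibition leaves plenty of room to detect more. The model defines our claim without undermining the comparison.

If the drugs are synergistic by Bliss, we should see the combination give fewer than 80% as many colonies as sunitinib alone. That means under 40% of vehicle, or more than 60% inhibition. For example, with 200 vehicle colonies and 100 under sunitinib, independence predicts 80, and synergy requires fewer. We would make that call when the 95% confidence interval for the excess over Bliss, including uncertainty in both single-drug effects, lies above zero.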